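Bleached halos around an Arabidopsis mutant's veins seem to prove that a silencing RNA, made there, moves normally between cells. Yet mutants with faulty movement can still bleach, probably because the RNA also travels in sap and through less affected channels. An endpoint reachable in two ways conceals the loss of one.

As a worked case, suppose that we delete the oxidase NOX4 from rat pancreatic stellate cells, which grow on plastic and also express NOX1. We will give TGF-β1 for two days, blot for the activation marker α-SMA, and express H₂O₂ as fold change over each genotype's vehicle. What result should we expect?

Here α-SMA corresponds to bleaching, and NOX1 to the sap. The peroxide rise may vanish while activation survives, wrongly suggesting that oxidases are irrelevant.

In liver stellate cells, NOX4 knockouts can have raised basal H₂O₂, sustained by NOX1. Its expression stays flat while p22phox, a subunit that both use, rises. Laboratories' findings differ, and in pancreas this is only a suspicion, so test it. Compare H₂O₂ per milligram of protein per hour in both genotypes, with and without TGF-β1. High, flat output points to another source. Blot for p22phox and NOX1's other partners, then silence NOX1 transiently in the knockout. If it is compensating, both peroxide and α-SMA induction should fall.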